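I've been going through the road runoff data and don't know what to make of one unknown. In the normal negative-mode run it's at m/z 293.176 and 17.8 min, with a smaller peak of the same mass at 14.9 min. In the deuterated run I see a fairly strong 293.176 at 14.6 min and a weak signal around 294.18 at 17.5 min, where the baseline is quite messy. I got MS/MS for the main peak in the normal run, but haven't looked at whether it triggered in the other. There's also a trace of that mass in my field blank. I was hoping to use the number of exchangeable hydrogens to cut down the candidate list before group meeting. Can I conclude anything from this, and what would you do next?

I wouldn't cut candidates yet. Does 17.8 min fall in a final methanol hold? Long-chain surfactants eluting there can come minutes earlier in MeOD, near the gradient's end, so the strong 14.6 peak could be your main unknown. That fits the intensities and would mean one exchangeable hydrogen, lost on ionization. Otherwise, both peaks probably moved 0.3 min, giving one for the smaller and possibly two for the main.

Check whether MS/MS triggered at 14.6 or 17.5, and compare fragments, allowing for deuterium shifts. Failing that, rerun a more concentrated aliquot with targeted MS/MS covering both. Isomers can fragment alike and the large shift isn't established for every column, so see whether homologues or a late surfactant standard move too.

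Extract 293.176, 294.182 and 295.188 at 5 ppm across the run. A real peak at 294.182 without 293.176 beneath it supports two, whereas carbon-13 would give 294.179.

Compare retention and area with the field blank too, since this mass is a common background ion. I'd want tenfold above blank. For the meeting, say "one or two, pairing unconfirmed."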